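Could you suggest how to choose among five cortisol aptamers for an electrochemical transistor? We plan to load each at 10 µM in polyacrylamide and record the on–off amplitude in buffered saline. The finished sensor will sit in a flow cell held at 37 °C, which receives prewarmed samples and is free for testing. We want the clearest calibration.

Choosing among unlike candidates raises the question of whether the test conditions favour one that will disappoint in service. With these sensors, temperature can do that. It can erase or invert an aptamer's signal without stopping binding, apparently by altering how the DNA refolds.

For that to mislead you, however, the sensor must work at some temperature other than the one tested. Your cell and samples stay at 37 °C, so an aptamer that is silent there is useless to you, however well it performs elsewhere.

Run an ordinary single-temperature comparison in that cell. Prepare three gels per aptamer, plus nonspecific DNA controls. Let the blank settle, add ascending cortisol concentrations for 15 minutes each, and subtract the blank amplitude. Take the strongest reproducible response over your concentration range, and use its curve as measured.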